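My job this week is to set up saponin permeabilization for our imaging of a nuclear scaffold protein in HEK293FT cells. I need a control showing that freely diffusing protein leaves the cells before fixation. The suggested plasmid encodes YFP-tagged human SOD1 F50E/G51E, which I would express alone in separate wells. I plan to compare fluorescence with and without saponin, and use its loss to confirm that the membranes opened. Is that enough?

I remember that this variant can mislead people in pelleting assays. The overexpressed, untagged protein becomes detergent-insoluble by itself even though its fluorescent fusions look soluble, so images cannot vouch for it as a soluble partner in a fractionation.

Here, though, I only need the fusion itself to leave permeabilized cells, and the human fusion does wash out. It will be expressed alone, with no mutant inclusions to hold it, and I am concluding nothing about detergent pellets. The species matters, since the mouse fusions form inclusions alone, but this plasmid is the human one.

I'll treat one set of wells with 0.1% saponin for 30 minutes and a matched set with buffer, then wash, fix and counterstain the nuclei. Both sets get identical exposure settings. The nuclear stain will tell me that dark fields still contain cells.

If buffer-treated cells stay bright and saponin-treated cells lose their diffuse YFP, I'll accept the permeabilization and move on to the scaffold protein.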